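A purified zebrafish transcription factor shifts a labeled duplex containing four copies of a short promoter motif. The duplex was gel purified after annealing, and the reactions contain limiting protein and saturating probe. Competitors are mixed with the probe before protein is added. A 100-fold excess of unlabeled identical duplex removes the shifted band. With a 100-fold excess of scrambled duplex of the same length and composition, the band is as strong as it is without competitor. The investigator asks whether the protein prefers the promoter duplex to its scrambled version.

The usual reading is correct here, and the protein prefers the promoter duplex.

Competition becomes hard to interpret when both competitors erase the band. A large excess can make up for weak affinity, so a selective protein may look indiscriminate, particularly if the probe is its less favored strand. That outcome calls for direct affinity measurements on each strand, the duplex and scrambled controls. In this experiment, however, the scrambled DNA had a hundredfold advantage in numbers and still failed to compete. Both DNAs named in the question were in the tube, so the gel has made the comparison required.

Complete the analysis in the ordinary way.

1. Measure the shifted band in each lane on an unsaturated image, and subtract local background.
2. Divide each value by that of the lane without competitor to obtain the fraction remaining.
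3. Check the identical competitor against expectation. Under these conditions the fraction is about 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant divided by the probe's. With x = 100 and r = 1, about 1% should remain, which agrees with the missing band.
4. Apply the same relation to the scrambled duplex. Tenfold weaker binding would leave about 9% of the signal, and hundredfold weaker binding would leave half. An undiminished band therefore indicates a large preference, although it cannot supply an exact ratio.
5. Confirm the pattern in independently prepared reactions, and present the competitor lanes beside the untreated lane.

Report that the protein binds the promoter duplex in a sequence-specific manner relative to the matched scrambled control. No wider set of affinity measurements is needed for that statement. Whether this is the protein's best possible target, and whether it occupies the promoter in the fish, are separate questions.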